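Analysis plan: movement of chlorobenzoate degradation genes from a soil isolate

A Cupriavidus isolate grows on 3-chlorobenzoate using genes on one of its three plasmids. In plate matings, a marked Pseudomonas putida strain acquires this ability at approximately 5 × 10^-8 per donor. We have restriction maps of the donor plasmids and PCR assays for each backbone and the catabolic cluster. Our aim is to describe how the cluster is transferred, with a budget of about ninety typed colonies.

The natural first move is to pick all ninety colonies from the cross that already works. However, selection for such infrequent events may capture fusions or transpositions, and different recipients can yield different ones, even at similar overall frequencies. Ninety matching colonies could therefore make one route seem to be the only one. Our priority is to spread the effort over hosts.

First, we will choose three counterselectable laboratory recipients from distinct lineages, all able to express the pathway. Four separately grown donor cultures will each be crossed with all three.

Second, we will screen thirty colonies from each recipient, taken evenly from its crosses, for the cluster and every backbone. Finding a class of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, so thirty covers a 10% class in that host alone. The recipient effect rests on little evidence, and findings elsewhere are mixed. We will check it by tabulating hosts separately, adding another if they conflict.

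Third, plasmid sizes and digests will be matched against the donor maps. Modest enlargement with gain of the cluster points to transposition, whereas two backbones in one molecule mean fusion. Finding one backbone does not show that it moved unaided.

Fourth, representatives of every product will be transformed into the same plasmid-free strain and crossed with a reference recipient and their original recipient. A large increase, which can reach a millionfold, suggests that rearrangement limited the first cross. Failure suggests a helper is needed. We will estimate rearrangement frequency as the first-cross frequency divided by the conjugative plasmid's own transfer frequency.

Finally, the native catabolic plasmid will be tested by itself, alongside the candidate helper, and alongside a transfer-defective helper. We will conclude dependence if only the intact helper permits transfer, and give a detection limit for every empty plate. Product proportions will describe these crosses, without implying rates in soil.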